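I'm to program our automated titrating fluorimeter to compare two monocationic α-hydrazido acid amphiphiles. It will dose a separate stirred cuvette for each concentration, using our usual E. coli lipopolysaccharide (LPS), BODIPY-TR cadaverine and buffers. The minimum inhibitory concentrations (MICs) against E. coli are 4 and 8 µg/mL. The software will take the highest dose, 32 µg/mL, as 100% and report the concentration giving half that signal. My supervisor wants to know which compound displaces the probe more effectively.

The default report could get both midpoints wrong, and even their order, by treating the last cuvette as saturated. These amphiphiles raise fluorescence up to about the MIC, after which it falls. My top dose is eight times one MIC and four times the other, and close analogues can lose very different amounts of signal. I would be scaling each curve to a different, depressed endpoint. Capping the dose at the critical micelle concentration wouldn't protect me, as the fall can show up at half of it.

So I need to turn off the automatic scaling and see the curves first.

1. I'll program doubling doses from one eighth to four times each MIC, giving 0.5 to 16 µg/mL for one compound and 1 to 32 µg/mL for the other. Every cuvette gets a partner without LPS.
2. I'll mix the LPS (20 µg/mL) and probe (4 µg/mL) solutions, made in phosphate-buffered saline with 1 mM EDTA, into 50 mM Tris at pH 7.4.
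3. I'll set 37 °C, with 2 hours of stirring before the injection and 30 minutes after it, followed by a reading at 580 nm excitation and 620 nm emission.
4. I'll export the raw values and calculate 100 × (F − F0)/(Fref − F0) myself. F is the dosed cuvette, F0 is LPS plus probe, and Fref is that mixture with 60 µg/mL colistin.
5. I'll look at each pair of traces. A rise or plateau with a flat partner lets me keep every dose. A fall only with LPS means working below the peak. A fall in the partner too means lower doses or another binding assay.

I mustn't substitute the peak for the software's 100%, because a peak doesn't demonstrate saturation. Falling points will stay in the figure and out of the fit. I'll give my supervisor a ranking at matched molar concentrations, taken where both responses are still climbing.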